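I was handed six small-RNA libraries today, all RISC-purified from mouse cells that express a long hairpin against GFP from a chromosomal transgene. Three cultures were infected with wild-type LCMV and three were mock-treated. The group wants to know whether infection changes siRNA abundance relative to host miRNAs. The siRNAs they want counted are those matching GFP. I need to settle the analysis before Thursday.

Counting everything at 21–23 nt is the standard route, and it can overstate siRNAs when the reads counted are LCMV's own. Viral 5′ ends shed largely Dicer-independent fragments with an untemplated G, which persist through RISC purification. But my targets come from a GFP transgene, and those viral fragments will not map to it or to my miRNA denominator. I therefore need no extra filter. I will align to host, virus and transgene, count all 21–23-nt GFP reads per million host miRNA reads, and compare infected cultures with mock.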